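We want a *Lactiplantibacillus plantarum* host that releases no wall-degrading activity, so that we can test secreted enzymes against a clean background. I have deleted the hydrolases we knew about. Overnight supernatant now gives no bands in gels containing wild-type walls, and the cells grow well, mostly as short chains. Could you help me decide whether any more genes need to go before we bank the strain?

Banking now could mean calling an active supernatant clean, because normal walls may hold together despite being cut. Retest on autoclaved, exponential-phase cells of a less cross-linked mutant from your own background, verified by muropeptide analysis. Penicillin-binding protein mutants are candidates, whereas borrowing another strain could cost sensitivity. Cast acid-stripped and unstripped cells separately, since losing wall polymers can either abolish or boost digestion. Include equally treated wild-type cells, as evidence for this approach is narrow. Identify any new band before choosing further deletions, and describe continued blanks only as "no activity detected".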